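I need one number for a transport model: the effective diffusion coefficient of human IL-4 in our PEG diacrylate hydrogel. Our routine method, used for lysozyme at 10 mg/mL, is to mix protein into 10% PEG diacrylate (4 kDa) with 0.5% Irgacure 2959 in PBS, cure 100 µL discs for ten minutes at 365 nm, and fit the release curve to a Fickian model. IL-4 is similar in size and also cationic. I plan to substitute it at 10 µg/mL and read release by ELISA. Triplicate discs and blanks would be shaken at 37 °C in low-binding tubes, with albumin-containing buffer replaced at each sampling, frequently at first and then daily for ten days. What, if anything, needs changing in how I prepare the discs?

The ELISA will count IL-4 that leaves the disc with its antibody epitopes intact. Protein that is tethered to the gel or chemically damaged may give no signal, and I could mistake that for slow transport.

Each disc holds 1 µg, so even 1% released into a millilitre gives 10 ng/mL, ample for an ELISA. Albumin and low-binding tubes address adsorption after release, while shaking and buffer changes maintain the sink. Similar size and charge suggest that IL-4 should pass through the mesh roughly as lysozyme does.

The concentrations are far from similar, though. Lysozyme at 10 mg/mL is about 0.7 mM, whereas IL-4 at 10 µg/mL is about 0.7 µM. Both are cured with roughly 22 mM initiator and 50 mM acrylate groups. If only 1% of the initiator splits, that gives less than one radical per lysozyme but hundreds per IL-4. Most will react with acrylate, but growing chains can also attack protein. A loss that is negligible for concentrated lysozyme could consume much of my IL-4, and the albumin in the release buffer arrives too late to help.

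Could I fit around that? Normalising to nominal loading would confuse loss with slow diffusion. Normalising to the plateau works only if enough survives and the survivors move like native protein, and I know neither. Blank discs would tell me nothing about this.

Carrier protein in the precursor might protect IL-4, but protection could be partial, and trapped albumin could alter the network or retard a cationic protein. Since I only need a diffusion coefficient, IL-4 need not be present during curing at all. Soaking it in afterwards avoids the radicals, provided loading is uniform. For a 1 mm thickness and an assumed coefficient of 10⁻⁸ to 10⁻⁷ cm²/s, near-equilibration takes about half a day to four days, and four times longer at 2 mm.

I will cure the discs without protein, wash and swell them, then load them with IL-4 in albumin-containing buffer. I will confirm equilibration by checking that doubling the soak time gives the same total release. After a brief rinse, I will run the release as planned and fit it using the swollen dimensions and the measured releasable amount.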